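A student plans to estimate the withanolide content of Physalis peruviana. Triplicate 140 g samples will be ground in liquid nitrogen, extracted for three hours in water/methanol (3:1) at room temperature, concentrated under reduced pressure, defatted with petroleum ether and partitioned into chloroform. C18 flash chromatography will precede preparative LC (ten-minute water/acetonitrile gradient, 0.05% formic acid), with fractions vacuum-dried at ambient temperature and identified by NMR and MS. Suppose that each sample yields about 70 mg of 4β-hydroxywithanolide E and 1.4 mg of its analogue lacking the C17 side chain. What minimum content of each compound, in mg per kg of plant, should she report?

The content is the mass of compound isolated divided by the mass of plant extracted. Each sample weighs 140 g, or 0.140 kg. Since extraction is incomplete and some material is lost at each partition and chromatographic step, an isolated yield gives a lower bound, provided that the compound was in the plant to begin with.

That condition deserves a thought for the minor compound, which looks like a fragment of the major one and is only 2% of its mass. Could the work-up have removed the side chain? This would require breaking the carbon–carbon bond between C17 and C20. Both carbons bear hydroxyl groups, so a glycol-cleaving oxidant such as periodate could do it, and harsh acid, base or heat might also degrade the molecule. None of these is used. Grinding takes place in liquid nitrogen, extraction is in aqueous methanol at room temperature, and the only added acid is 0.05% formic acid, at roughly pH 3, during a short run and drying without heat. Even if that acid did some damage, epoxide opening or dehydration would be much more likely than loss of the side chain. It is therefore reasonable to treat the analogue as a plant constituent.

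For 4β-hydroxywithanolide E, the calculation is 70 mg ÷ 0.140 kg = 500 mg/kg.

For the analogue, it is 1.4 mg ÷ 0.140 kg = 10 mg/kg.

She should give the mean and standard deviation of the three samples, name the plant part, and state whether the 140 g was fresh or dry weight. On that basis, she should report **at least about 500 mg/kg of 4β-hydroxywithanolide E and at least about 10 mg/kg of the analogue lacking the side chain**.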